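A preliminary sign can stay normal while a later requirement fails, so counting signs inflates success. Today's reading supplied two examples.

Microbiologists call a repeat-containing gene active if the repeat keeps it in frame. However, the repeat also encodes amino acids, and a single extra one can disable the enzyme for reasons still unexplained.

Parasitologists call drug-treated Leishmania alive if they keep out a dye and remain fluorescent. After certain treatments, though, such cultures seldom grow again, because holding a membrane and some protein together doesn't ensure division.

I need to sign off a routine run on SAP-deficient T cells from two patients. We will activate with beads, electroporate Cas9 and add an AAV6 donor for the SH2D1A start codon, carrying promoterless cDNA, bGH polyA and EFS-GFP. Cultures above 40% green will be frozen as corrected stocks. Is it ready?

My acceptance rule also stops at a preliminary sign. GFP, like the frame or the dye, can pass while the real requirement, SAP expression, fails. I could fill the freezer with uncorrected cells and use up both samples.

I won't sign yet. At this locus, the two-cassette design can give roughly half green cells and essentially no SAP, polyA or not. The evidence is slight, and interference from EFS is only a proposed cause. I will order cDNA-P2A-GFP with no internal promoter and no stop codon before P2A, which restores normal expression and makes GFP informative. A small pilot must show healthy SAP intensity, and a SAP-to-GFP ratio of positive cells near one, before we commit the rest.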